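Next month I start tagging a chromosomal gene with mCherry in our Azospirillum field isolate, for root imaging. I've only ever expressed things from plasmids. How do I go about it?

I'd make a markerless fusion at the native locus by two-step allelic exchange, using a suicide vector such as pK18mobsacB. Allow six to eight weeks. First check your isolate's kanamycin sensitivity and sucrose tolerance, and sequence the target region.

For a C-terminal tag, assemble the last 800 to 1,000 bp before the stop codon, a short flexible linker, in-frame mCherry with a stop, and a similar downstream arm. Choose mCherry codon-optimized for high GC, and preserve any overlapping gene or ribosome binding site.

Conjugate from E. coli S17-1 overnight at 30 °C, then select on minimal malate medium with 25 to 50 µg/mL kanamycin, where the auxotrophic donor won't grow. Purify and PCR-check integrants, grow overnight without antibiotic, and plate on 10% (w/v) sucrose. Screen 20 to 40 kanamycin-sensitive colonies with primers outside both arms, since many revert to wild type. Sequence positives and compare growth and colonization with the parent.

Native expression can be faint against root autofluorescence, so try the fusion on a plasmid under its own promoter now, and include roots with untagged bacteria. If you only need to locate cells, constitutive mCherry delivered by mini-Tn7 is quicker and usually brighter.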